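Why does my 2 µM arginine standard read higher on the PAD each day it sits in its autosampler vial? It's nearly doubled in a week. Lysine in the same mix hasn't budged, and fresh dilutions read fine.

Most likely, something is leaching from the vial and coeluting with arginine, especially if the vial or insert is glass. Assuming you are using anion exchange, arginine elutes very near the void, where new, unwashed glass can give a peak that grows over days, even in the cold. The substance is unidentified, and caps can leach too. At 2 µM, a trace is enough to double the peak. Steady lysine rules out meaningful evaporation, and good fresh dilutions clear the stock and detector.

The quickest check is to inject any diluent blank that has been sitting in the same kind of vial. Otherwise, set up the following and compare them on day zero and after two or three days:

- Put diluent alone in your usual vial. A growing peak at arginine's retention time confirms that the extra signal is contamination.
- Fill several more, injecting one daily, leaving one unpierced and storing one inverted. A larger peak in the pierced or inverted vial implicates the septum, while similar growth in all of them points to the vial body.
- Put diluent and standard in polypropylene vials with a different cap type, prerinsed three times with ultrapure water. If both stay steady, you have your fix.

Overlay the old and fresh chromatograms too. A shoulder or slightly shifted apex supports coelution, although a clean shape doesn't exclude it. If only the repeatedly injected vial rises, even with a different septum, check the needle and replace the wash solution. Microbial growth is less likely, since it usually consumes amino acids.

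I would switch standards, samples and blanks to prerinsed polypropylene vials sold for ion chromatography, or another brand if you already use those, with PTFE-faced septa, and test each new lot with an aged blank. For under 5% bias at 2 µM, it must read below 0.1 µM as arginine after your longest hold. If you must use glass, soak it in detergent for 12 hours, rinse thoroughly with ultrapure water and dry at 80 °C, then check that the peak doesn't return during storage. Until then, keep frozen aliquots in plastic and fill vials on the day of use.

Don't calibrate with the aged standard, since it will make low samples read too low, and don't subtract a blank, since leaching varies between vials. Recheck any low arginine samples that waited in the same vials.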